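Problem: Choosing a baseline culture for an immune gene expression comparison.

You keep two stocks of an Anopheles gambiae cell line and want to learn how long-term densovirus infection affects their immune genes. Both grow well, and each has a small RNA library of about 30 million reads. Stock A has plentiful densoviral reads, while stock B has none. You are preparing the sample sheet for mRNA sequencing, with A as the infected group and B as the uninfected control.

A small RNA library reflects what the cell's silencing pathways process, and a persistent densovirus can be entirely missing from it. Stock B may therefore be infected, even though the same virus shows up clearly in A. If so, your experiment would compare two infected cultures and credit their differences to infection. Normal growth, strong host microRNAs and extra sequencing depth cannot exclude this.

Hold the sample sheet until you have tested both stocks directly.

1. Extract total RNA from each and make random-primed cDNA. Run PCR for two densoviral amplicons and a host ribosomal protein gene, with a viral positive control and a water blank.
2. Compare untreated, DNase-treated and RNase-treated aliquots, including reactions without reverse transcriptase, because viral DNA can carry over. A product that survives DNase and needs reverse transcriptase indicates transcripts. One that survives RNase indicates DNA, which you can also check by PCR on extracted DNA.
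3. Plot A's viral reads by position and strand, keeping 18–23 nt and 24–32 nt reads apart. A 21-nt peak on both strands suggests processing of double-stranded viral RNA. Mostly antisense piRNAs from one region could come from an integrated fragment.
4. Check that the two amplicons agree. If integration seems possible, amplify outside the piRNA-producing region, since A's label could also be wrong.
5. Give infection status and small RNA response separate columns. B stays "undetermined; no viral small RNAs detected" until tested. A confirmed positive makes it infected, and a controlled negative makes it "virus not detected."

Use B as the uninfected control only after that negative result. If both stocks are infected, obtain a culture that tests negative before ordering the mRNA libraries. Evidence on how often libraries miss an infection is thin, so let the test of your own cells decide.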